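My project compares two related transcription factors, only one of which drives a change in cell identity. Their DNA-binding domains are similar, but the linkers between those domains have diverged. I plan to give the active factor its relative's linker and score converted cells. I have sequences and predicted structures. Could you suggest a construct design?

Place your cut outside any charged motif bordering the linker, even if the chimera ends up a different length. Identify the whole motif in each parent, anchor both edges in the alignment, and let the shorter contain a gap. Use the donor's linker with the recipient's complete motif.

When motif lengths differ, a gapless exchange can smuggle in a charged residue, making a helpful linker appear essential. The evidence for this is narrow, so build both versions of an uncertain junction and trust only the defect they share at equal expression.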